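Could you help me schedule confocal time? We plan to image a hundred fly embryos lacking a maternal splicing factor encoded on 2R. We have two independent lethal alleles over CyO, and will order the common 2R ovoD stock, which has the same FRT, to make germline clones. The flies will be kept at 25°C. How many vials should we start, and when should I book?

Mismatched FRT sites are the usual worry, but yours match. I'd look instead at how your calendar depends on a standard stock being normal at a gene where you haven't checked it. Such stocks carry unadvertised changes that get attributed to the mutation under study. The stock-center ceh-17 worm mutant, for instance, seems to sleep normally because its background hides a deficit that outcrossing reveals.

Your background is the ovoD chromosome, and a defect there could leave you without mothers, however many vials you start. This very chromosome is lethal over grainyhead (grh) alleles, probably because the transgene disrupts grh. Your gene may well be fine, but find out before booking.

Cross both alleles to it without heat shock. If about a third of adults are non-Curly, schedule around ovoD. If that class is missing with both, do as grh requires: make clones over a matching FRT GFP chromosome and hand-pick GFP-negative embryos. To get the number to screen, divide your hundred by a pilot's GFP-negative fraction and again by its correctly staged fraction. Allow time to validate any zygotic marker too, since ftz-lacZ can go undetected when the missing maternal product is Grh.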